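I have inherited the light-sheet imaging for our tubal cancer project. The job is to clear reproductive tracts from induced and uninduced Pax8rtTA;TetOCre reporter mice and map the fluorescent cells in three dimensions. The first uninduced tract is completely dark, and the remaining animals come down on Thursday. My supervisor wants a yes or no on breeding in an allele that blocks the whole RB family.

However deeply I image, I only see organs I dissect. So where else would blocking RB proteins hurt? Thymic epithelium would proliferate, and this driver fires there with no drug, dark oviduct or not. The resulting chest mass could kill our mice before tumors spread.

On Thursday I'll take thymi too, making sure of the uninduced ones. I'll section them, stain for keratin, and count the fraction of epithelial cells that fluoresce. If they are labeled, my answer is a small pilot of the real cross first, induced and uninduced, tracking breathing and thymus size.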